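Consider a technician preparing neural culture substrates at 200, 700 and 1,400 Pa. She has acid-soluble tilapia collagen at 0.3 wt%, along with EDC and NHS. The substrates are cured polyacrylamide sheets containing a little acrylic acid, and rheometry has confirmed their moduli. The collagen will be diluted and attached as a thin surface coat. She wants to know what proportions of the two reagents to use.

When EDC and NHS gel acidic tilapia collagen directly, their proportions govern stiffness. One then holds NHS:EDC at 0.1 and varies EDC from 22 to 100 mM, because ratios of 0.5–1 make the response irregular. Here, however, the cured polyacrylamide already sets the modulus, and the reagents only attach a coating. A standard coupling protocol with a ratio of 0.5–1 is appropriate. She should activate the sheets in MES buffer, rinse them, add the diluted collagen and wash thoroughly, treating all three substrates alike.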